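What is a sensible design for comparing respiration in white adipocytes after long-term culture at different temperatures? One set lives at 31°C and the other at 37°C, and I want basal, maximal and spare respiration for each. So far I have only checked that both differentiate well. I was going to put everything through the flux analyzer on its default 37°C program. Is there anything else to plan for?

Plan for four conditions, with each culture group measured at both 31°C and 37°C. This matters more than any other design choice.

The default program should reveal the basal difference, which is around 2.5-fold at either temperature. However, warming seems to drive cool-adapted cells close to their ceiling, and it also speeds up the controls. The FCCP maxima can then coincide even though the adapted cells would come out ahead at 31°C. Such a tie establishes neither unchanged capacity nor reserve lost through adaptation.

Put the groups together in each run, for example by culturing the halves of a cut plate separately and rejoining them. Normalize to DNA, because cell numbers drift. Equilibrate at the run temperature for about 90 minutes without CO2, and titrate FCCP from a starting dose of 1 µM in every condition.

Remove the rotenone/antimycin-resistant rate well by well, and calculate spare respiration as maximal minus basal. For each readout, compare groups at the same assay temperature and test the culture-by-assay interaction. The evidence comes from one laboratory's mouse cultures, so measure the effect's size in yours.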